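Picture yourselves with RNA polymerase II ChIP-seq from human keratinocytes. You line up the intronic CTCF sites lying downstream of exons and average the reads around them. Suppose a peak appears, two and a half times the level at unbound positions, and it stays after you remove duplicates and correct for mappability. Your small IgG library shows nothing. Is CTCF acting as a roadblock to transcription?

You will get that peak without any roadblock. Sequence the chromatin that never met the antibody, the input, and it rises at these sites too. Accessible chromatin may break more readily, but the reason hasn't been established. Your cleanup leaves the bias in place, your unbound positions don't share it, and a sparse IgG library can fail to show it.

So begin by getting input made with the same protocol and sequenced about as deeply as the ChIP. Without it, you have only read accumulation of undetermined origin. Do this for every dataset and class of site, because even the direction varies. Input goes up at transcription start sites and down at polyadenylation sites.

Now give each CTCF site an unbound partner in the same transcript, at the same distance from a splice site. Draw four curves, showing ChIP and input at sites and partners. Look at them, and only then divide non-duplicate ChIP reads by non-duplicate input reads. The CTCF bump goes away, while the real polymerase peak at start sites survives.

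For significance, put each bin's four summed counts through Fisher's exact test. Estimate your false-positive rate by shuffling site and partner labels, stopping when the cumulative fraction of P-values under 0.01 moves by less than 0.001 for 10 iterations running.

Could division hide something weak? It might, so look for a coincident sense-strand peak in nascent transcription by GRO-seq. Mouse fibroblasts show none at these sites.

And be careful with a high ratio. Flat ChIP over dipping input suggests false enrichment. The pulldown also adds biases of its own, notably at active promoters, so occupancy needs an independent assay or loss of signal with the same antibody in knockout or untagged cells.

When your two curves rise together, write "no detectable enrichment beyond input," and leave the roadblock out of your conclusions.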